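Can a tag be harmless and harmful at once? Apparently so. Ubiquitin carrying six histidines can be attached readily to one protein and poorly to another by the same enzyme, although plain ubiquitin works on both. Charge repulsion is a possible, untested explanation.

My other reading concerns enzymes that close peptides into rings. One accepts a FLAG-tagged peptide, while another can refuse it until the tag is exchanged, possibly because of charge again. Either way, tolerance depends on the partner.

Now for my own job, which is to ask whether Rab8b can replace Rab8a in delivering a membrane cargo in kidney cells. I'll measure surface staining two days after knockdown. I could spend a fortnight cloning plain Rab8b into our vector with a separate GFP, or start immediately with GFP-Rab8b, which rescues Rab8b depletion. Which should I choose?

The quick route takes a labelled protein proven in one role and hands it another, where the label might obstruct different contacts. Self-rescue is my tolerant enzyme, and Rab8a's partners could be the fussy ones. I'd then mistake overlapping proteins for specialists. That's only a suspicion for these Rabs.

Still, a fusion can rescue its own knockdown and miss a paralog substitution that the native protein manages, so any failure would need repeating untagged. I'll do the cloning. I'll make both Rabs untagged and knockdown-resistant, test both depletions against unrescued and control cells, and blot for expression. I'll claim non-redundancy only if Rab8a rescues where adequately expressed, self-rescuing, untagged Rab8b cannot.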